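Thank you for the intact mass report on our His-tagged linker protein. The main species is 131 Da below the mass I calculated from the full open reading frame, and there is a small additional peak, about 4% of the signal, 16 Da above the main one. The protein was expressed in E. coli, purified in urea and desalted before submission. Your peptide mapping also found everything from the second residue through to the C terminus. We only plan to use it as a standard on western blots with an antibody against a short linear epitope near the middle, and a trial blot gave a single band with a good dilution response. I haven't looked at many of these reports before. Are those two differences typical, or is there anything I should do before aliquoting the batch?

Both differences are typical, and you can go ahead and aliquot the batch.

The missing 131 Da matches loss of the starting methionine. E. coli routinely removes it when the second residue is small, such as glycine, alanine or serine. The peptide map agrees, since it runs from residue two to the C terminus and shows that the rest of the protein is there.

The peak 16 Da higher is almost certainly a single oxidation, most often on a methionine. A few percent commonly arises during purification, handling or the electrospray itself. Even if it fell within your epitope, 4% is smaller than normal variation between blots, and your trial already shows that the antibody recognizes the protein well. The main concern with urea is carbamylation, which would add 43 Da, and neither difference corresponds to that.

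Measure the concentration of the desalted stock before dividing it, using A280 if the protein contains tryptophan or tyrosine, or a BCA assay otherwise. Freeze single-use aliquots in low-binding tubes at minus 80 °C. Keep the stock reasonably concentrated and make dilutions fresh, because nanogram amounts are easily lost to tube walls. For routine blots, it is also convenient to keep some working aliquots in SDS sample buffer at minus 20 °C. Record the observed mass on the batch sheet as the form lacking the first methionine, so the next person doesn't have to puzzle over it.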